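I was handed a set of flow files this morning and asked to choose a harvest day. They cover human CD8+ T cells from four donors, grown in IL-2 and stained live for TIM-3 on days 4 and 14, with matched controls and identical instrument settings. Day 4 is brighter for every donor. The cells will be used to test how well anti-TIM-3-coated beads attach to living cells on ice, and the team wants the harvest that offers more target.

Could the dimmer cells actually contain more TIM-3? Yes, late effectors can hold much of it inside, so total protein may climb as surface staining drops. If I were being asked about overall expression, I would need surface and total measurements side by side.

But these beads bind intact cells, and they can reach only the exposed protein, which is what the files already measure. I will gate live CD8+ singlets, subtract each control median and compare the days within donors. Provided the difference holds, I will recommend day 4.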